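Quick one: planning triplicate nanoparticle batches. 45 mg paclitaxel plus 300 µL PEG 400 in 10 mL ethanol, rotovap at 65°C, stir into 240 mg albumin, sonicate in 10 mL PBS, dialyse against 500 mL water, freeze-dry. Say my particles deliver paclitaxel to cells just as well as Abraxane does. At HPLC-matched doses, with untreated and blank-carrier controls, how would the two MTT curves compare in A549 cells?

MTT reports the metabolically active cells remaining, so the curve follows how much paclitaxel reaches them, provided nothing else is toxic. Could residual ethanol contribute? Evaporation, dialysis and freeze-drying remove nearly all of it. Even if all 10 mL survived, your roughly 5 mM drug solution would contribute only about 0.02% ethanol at 1 µM paclitaxel, far too little to matter.

With equal delivery and HPLC-matched doses, the two curves should overlap within experimental scatter, with similar IC50s, slopes and high-dose plateaus. The blank carrier should read close to the untreated cells.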